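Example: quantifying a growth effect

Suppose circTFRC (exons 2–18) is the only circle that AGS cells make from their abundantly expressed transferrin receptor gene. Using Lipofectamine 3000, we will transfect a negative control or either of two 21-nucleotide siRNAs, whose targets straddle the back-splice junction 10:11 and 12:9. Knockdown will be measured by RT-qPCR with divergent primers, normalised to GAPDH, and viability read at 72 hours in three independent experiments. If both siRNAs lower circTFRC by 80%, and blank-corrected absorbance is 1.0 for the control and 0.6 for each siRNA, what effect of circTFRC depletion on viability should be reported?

Your siRNAs deserve the first look, because each half of the junction also occurs in linear TFRC mRNA, and losing the receptor could slow growth by limiting iron uptake. However, the linear message offers only 9–12 contiguous matching bases, give or take a chance match at the exon boundary. Efficient Argonaute cleavage needs pairing through the seed, across the centre and somewhat beyond, which these balanced designs should find only in the circle. Seed-only repression is possible, but is generally weak outside the 3′ UTR and unlikely to cost 40% of the signal. The two guides also have shifted seeds, making an identical off-target effect less likely, and there are no other TFRC circles to hit.

Lipofectamine and duplex RNA can themselves stress cells, but your control receives both, so that burden largely cancels. The viability reagent, presumably a tetrazolium, responds to metabolism as well as cell number, which affects the wording more than the comparison.

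Report that 80% depletion of circTFRC reduced viability, measured as metabolic signal, by 40% at 72 hours, to 60% of control with each siRNA. Do not scale this up to complete knockdown or call it 40% cell death. Measuring linear TFRC with primers outside exons 2–18 would cheaply document specificity, and I would expect little change.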